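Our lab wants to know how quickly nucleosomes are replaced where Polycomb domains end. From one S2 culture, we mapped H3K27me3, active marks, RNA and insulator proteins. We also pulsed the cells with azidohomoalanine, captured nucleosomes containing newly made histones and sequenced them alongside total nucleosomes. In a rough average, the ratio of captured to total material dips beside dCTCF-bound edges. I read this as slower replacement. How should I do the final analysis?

Your reading is appropriate. Trouble arises at these edges when H3.3 abundance stands in for turnover, because the variant can peak where replacement is slow. Your azidohomoalanine pulse measures the incorporation of new histones directly, so you can interpret a lower signal in the ordinary way.

1. Refine the edge coordinates so that averaging preserves narrow features. Put input-normalized H3K27me3 into 200 bp bins. With L and R as the mean signals to the left and right, each floored above zero, compute T = (L − R)/√min(L, R). Screen with 4 kb flanks, taking the cutoff from randomly resampled bins. Place each edge where |T(4 kb) × T(600 bp)| is largest. A single cell line suits this score, which depends on sharp transitions.

2. Flip the windows so that the silent domain always lies on the same side. Your RNA and active marks should be higher on the other.

3. Sort the edges according to which proteins bind within 1 kb, since a pooled curve can conceal opposing patterns. Prepare a comparison set of each protein's sites away from edges.

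4. Draw the labeling and total nucleosome profiles for every set, and compare the region beside the bound protein with its flanks. Include GAGA factor sites, where a successful capture should show elevated labeling.

5. Keep using the ratio of captured to total nucleosomes. These positions tend to have low occupancy, which would depress raw counts, and your denominator already accounts for that. Just confirm that the dip remains after realignment.

If it does, report that turnover at dCTCF-bound edges is lower on average than in adjacent chromatin in your S2 cells. The average does not show that every edge behaves this way or that slow replacement creates the boundary.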